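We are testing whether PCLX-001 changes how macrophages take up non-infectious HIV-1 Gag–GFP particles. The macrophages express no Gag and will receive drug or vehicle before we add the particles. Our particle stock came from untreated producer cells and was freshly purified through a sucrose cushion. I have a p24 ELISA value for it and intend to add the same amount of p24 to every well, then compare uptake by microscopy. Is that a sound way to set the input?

Yes, go ahead. A p24 value can mislead when Gag-producing cells are treated with a myristoylation inhibitor and their whole supernatant is assayed, because soluble Gag may rise while particles vanish. Your producers were untreated and your stock is purified. The drug goes only to recipient cells, so it cannot have affected that measurement. Mix the stock gently, divide the desired p24 mass by its concentration, and add that volume to each well. Then compare uptake between drug and vehicle as planned.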